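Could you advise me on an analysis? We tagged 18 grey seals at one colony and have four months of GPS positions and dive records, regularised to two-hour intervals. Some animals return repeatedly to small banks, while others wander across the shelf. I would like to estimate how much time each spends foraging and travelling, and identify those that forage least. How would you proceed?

Before ranking them, check whether your wanderers simply search more widely. A pooled hidden Markov model with one search state can count loose searching as transit. Some seals lose almost nothing and others lose a lot, so no common correction works.

Set non-diving intervals and location gaps over six hours as separate known states. Then fit two models across all seals, one with search and transit, the other with focused search, broad search and transit. Use gamma step lengths, zero-mean wrapped Cauchy turning angles and about 25 random starts each. Label states by increasing step length and straightness.

Map both classifications. Keep the third state if it picks up coherent winding stretches and leaves transit fast and directed, and otherwise keep two. BIC tends to favour extra states, so it cannot decide alone. Check also whether seals enter and leave focused search through broad search.

Finally, report each seal's focused, broad and total search, and see whether your ranking survives. Call this putative foraging unless video or accelerometers confirm feeding.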